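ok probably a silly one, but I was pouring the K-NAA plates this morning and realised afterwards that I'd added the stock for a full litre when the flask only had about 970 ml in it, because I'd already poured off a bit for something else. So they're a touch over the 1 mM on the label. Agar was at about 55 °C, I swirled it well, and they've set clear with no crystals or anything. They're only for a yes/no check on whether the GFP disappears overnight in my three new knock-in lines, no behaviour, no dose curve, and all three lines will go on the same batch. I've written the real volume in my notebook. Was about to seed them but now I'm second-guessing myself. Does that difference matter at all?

No, it doesn't matter, so go ahead and seed them. A litre's worth of stock in 970 ml gives about 1.03 mM, and 3% extra won't change whether GFP disappears overnight. K-NAA is routinely used at 1 to 4 mM, so you're comfortably within the working range.

Adding it at 55 °C and swirling well was right, and the clear plates give no reason to suspect precipitation. All three lines will get the same dose, and your notebook entry is all the correction needed.

For the check itself, put some siblings from each line on plain plates and image them with the same settings, so you have a direct comparison for any loss of signal.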